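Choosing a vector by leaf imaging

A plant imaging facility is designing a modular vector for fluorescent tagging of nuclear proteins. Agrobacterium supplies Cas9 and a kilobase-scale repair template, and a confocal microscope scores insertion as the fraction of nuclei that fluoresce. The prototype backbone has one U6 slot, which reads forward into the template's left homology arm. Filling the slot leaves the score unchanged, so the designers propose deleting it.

Whatever instrument scores insertion, a single slot tests only one promoter placement. U6 facing inward from beyond the right arm may help severalfold even when the left slot is ineffective. Build that alternative before adopting another promoter class or an empty backbone, which may deliver no stable tagged plants. With nuclease and guides matched, image both placements and the empty version after two days. Divide each fluorescent fraction by the empty version's, and choose using at least three independent experiments. Because the preference is not known to generalize, recheck it for new targets.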